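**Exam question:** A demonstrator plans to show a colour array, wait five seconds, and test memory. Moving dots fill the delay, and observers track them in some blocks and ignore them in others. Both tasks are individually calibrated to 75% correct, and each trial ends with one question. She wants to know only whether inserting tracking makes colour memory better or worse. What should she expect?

**Model answer:** A ceiling is unlikely to conceal the change, because baseline accuracy is only 75%.

The procedure sandwiches one task between the beginning and end of another. This can distribute a shared cost unevenly, probably because the middle task gets priority. With these tasks, memory tends to bear the loss while tracking appears untouched, inviting a false claim of independence.

That may well happen here, but it can mislead only someone asking about tracking's cost, or about how the loss is divided. She is asking only about the direction of the memory change under this very procedure. Shifting more of the burden onto memory cannot turn its loss into a gain.

She should expect worse colour memory when observers track. She can run the demonstration as planned, comparing colour accuracy between the tracking and ignoring blocks.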